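It is easy to blame maternal separation when early-weaned mouse pups are underweight and high in stress hormone. But separated pups stay near normal on moistened chow. The changes appear with recovery gel, which is low in protein and lacks vitamins, so malnutrition may be contributing.

Isolated muscle invites a similar mistake. Stretch produces no detectable rise in protein synthesis in a buffer of salts, glucose and amino acids, but does in complete medium, possibly through extra nutrients. Both outcomes seem to describe the organism, yet depend on its provisions.

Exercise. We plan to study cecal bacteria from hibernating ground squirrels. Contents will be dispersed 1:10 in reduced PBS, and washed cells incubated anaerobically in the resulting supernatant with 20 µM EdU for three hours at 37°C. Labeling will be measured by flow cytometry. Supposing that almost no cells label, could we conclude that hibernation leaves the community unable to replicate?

Solution. No test has shown that this medium meets the cells' needs, and poor supplies can imitate poor capacity. The supernatant stands where the gel and buffer stood, while hibernation, like separation, could be blamed unfairly.

We could not draw that conclusion. Even fecal bacteria from healthy mice give essentially no labeling in diluted supernatant alone, probably because it cannot support replication. A 1:1 mixture with reduced BHI labels about as well as pure broth. For squirrels this is only a suspicion, so compare 0, 25, 50, 75 and 100% broth, with no-EdU controls. If the medium is limiting, broth should reveal labeled cells. Use the least broth that approaches pure-broth labeling, and interpret the result as replication potential, not activity during hibernation.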